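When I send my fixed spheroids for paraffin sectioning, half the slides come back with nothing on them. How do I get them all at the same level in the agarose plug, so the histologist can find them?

Let the spheroids settle onto one flat surface while the agarose is still molten, then make that the cutting face.

- Tint the washed spheroids with eosin, and pool 20 to 50 using a BSA-coated, wide-bore tip.
- Remove nearly all the liquid and add about 200 µL of 2% low-melting agarose at 45 °C.
- Transfer to a small, flat base mould on a 45 °C block. Let them sink for five minutes and nudge them into the centre. A cold mould traps them at different heights.
- Chill for 15 minutes, unmould and ink the top. Process from 70% ethanol between biopsy papers.

If they are too small to settle, spin them in warm agarose in a flat-bottomed well at 200 g for a minute in a swing-out rotor. To keep conditions separate in one block, cast an agarose microwell array, load the wells and seal with more agarose.

Ask the histologist to embed the plug ink side up and barely trim, because the spheroids now lie right at the face and routine trimming could remove them all. Give them the spheroid diameter and request serial 4 to 5 µm sections from first contact, checking unstained sections as they go. Staining every tenth section with H&E will locate the centres, leaving the neighbours for immunostaining.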